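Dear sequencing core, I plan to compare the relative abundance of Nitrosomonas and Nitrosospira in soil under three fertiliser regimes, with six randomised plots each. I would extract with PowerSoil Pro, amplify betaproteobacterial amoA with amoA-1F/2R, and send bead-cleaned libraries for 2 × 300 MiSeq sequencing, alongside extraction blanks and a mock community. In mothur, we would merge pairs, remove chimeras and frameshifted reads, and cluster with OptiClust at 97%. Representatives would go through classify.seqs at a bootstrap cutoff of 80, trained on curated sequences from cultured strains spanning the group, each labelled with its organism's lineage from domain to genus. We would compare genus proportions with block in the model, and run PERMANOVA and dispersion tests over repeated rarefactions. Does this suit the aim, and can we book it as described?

Your genus proportions will reflect which amoA templates amplify and which reference sequences they most resemble, so we have considered where either step could create or conceal a fertiliser effect.

The amplicon is about 490 bases long, leaving roughly 100 bases of overlap with 2 × 300 reads. That should be enough for merging despite the usual decline in quality at the read ends. These primers target betaproteobacterial ammonia oxidisers and will largely miss archaea and comammox Nitrospira, but neither belongs to your comparison. Primer preference and differing gene copy numbers can skew the proportions relative to cell counts. Those biases should be broadly shared across regimes, and the mock community will help reveal serious distortion.

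A classifier with a narrow training set can confidently give a familiar name to something unrelated, because its bootstrap measures consistency among the available choices. Here, however, the primers are selective, chimera and frameshift screening should remove most spurious products, and your references span the intended group. Labelling amoA with organism lineages would be troublesome if the gene often crossed between these genera, but its phylogeny broadly follows theirs. Uncultured soil lineages would undermine species assignments much more than the separation of Nitrosomonas from Nitrosospira, and ambiguous sequences can remain unclassified at your cutoff.

Clustering at 97% is unlikely to merge the genera, since their amoA sequences differ by far more than 3%. Nitrosomonas may be scarce in some soils, where a few contaminating reads could resemble a real population, but your blanks and mock community give you a way to judge that background. A rise in one genus's share could also reflect a fall in the other, which is acceptable because your question concerns relative abundance. The dispersion tests will help you interpret any PERMANOVA difference.

We are fairly confident that the design suits your aim, and none of these risks is large enough to warrant a change. Please go ahead and book it as described.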